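Dear colleague,

Whenever we extract, digest or separate, the weakest associations are liable to go first, and afterwards it looks as if they never existed. People staining Toxoplasma cysts find that continuous mild detergent removes a protein from the edge of older cysts, mimicking a move to the interior. Nobody has established why age matters, but identical handling plainly does unequal damage.

Structural biologists can see a cross-linker-treated complex run as halves on a native gel while it remains whole in solution. Possibly the chemistry weakens the join and the gel pulls it apart. In both fields, the sample's own fragility decides how much the method distorts it.

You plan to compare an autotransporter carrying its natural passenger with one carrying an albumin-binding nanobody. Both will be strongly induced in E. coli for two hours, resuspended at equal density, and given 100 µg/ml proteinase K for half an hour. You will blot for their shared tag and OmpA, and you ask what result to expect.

Your two strains may differ as young and old cysts do. A difficult folded cargo can weaken the envelope, and digestion then finishes the damage, rather as the gel does. I expect OmpA to look reassuring in both, and the nanobody band may shrink substantially even if none is outside. You could credit it with display it lacks. I can't predict how leaky this particular construct will be.

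With difficult fusions, OmpA can keep about 90% of its signal while soluble periplasmic SurA keeps little more than half. Natural passengers can cause less leakage, so don't borrow one strain's background for the other. Measure SurA in each strain's own mock and treated samples. Believe only fusion loss that clearly outstrips it, and then stain unpermeabilised cells, including displayed and periplasmic controls, to confirm.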